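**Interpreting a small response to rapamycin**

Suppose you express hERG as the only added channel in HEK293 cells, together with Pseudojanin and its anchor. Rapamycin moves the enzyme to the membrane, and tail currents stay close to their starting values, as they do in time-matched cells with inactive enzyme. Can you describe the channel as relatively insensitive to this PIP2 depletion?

Take the after/before ratio at face value. Such ratios mislead when the constructs have removed much of the current ahead of the drug. That happens to KCNQ1/KCNE1 with Pseudojanin and anchor, though results vary among labs, so anyone recording that channel should check starting current density against dead enzyme. Your channel is hERG, whose baseline in HEK293 cells is not detectably lowered by these constructs. Its starting current is therefore a fair reference. Report hERG as relatively insensitive under your conditions, and show the time-matched controls alongside it.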